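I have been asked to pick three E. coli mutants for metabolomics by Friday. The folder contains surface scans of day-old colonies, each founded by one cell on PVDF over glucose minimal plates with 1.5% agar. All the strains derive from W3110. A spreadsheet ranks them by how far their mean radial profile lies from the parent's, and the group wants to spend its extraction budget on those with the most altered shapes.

Each scan records both where cells grew and where they moved. Flagellated cells can move on a filter despite hard agar below, so this ranking could reward chance lopsidedness. I'll inspect the raw outlines and confirm that our parent swims. If it does, Friday's list is provisional. I'll recommend remaking the candidates in a ΔfliC parent, with adhesins untouched, and ranking them against that parent. Removing flagellin should give consistent, symmetric colonies. The gain is unquantified, so I'll verify agreement across directions and replicates at 24 hours before we commit the budget.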